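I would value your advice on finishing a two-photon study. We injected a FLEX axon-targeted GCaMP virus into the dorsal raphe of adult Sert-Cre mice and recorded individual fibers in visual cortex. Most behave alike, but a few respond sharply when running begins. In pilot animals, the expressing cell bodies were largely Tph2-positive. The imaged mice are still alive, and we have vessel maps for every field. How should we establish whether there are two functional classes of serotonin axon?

Your second class needs a transmitter identification before any clustering. FLEX constructs sometimes express without Cre, and non-serotonergic cells are the majority in this nucleus. Their axons could produce just such an unusual minority. Neither Tph2 counts nor Cre-negative controls can tell you what a particular recorded fiber was.

Take structural stacks now. After perfusion, cut tangential sections and relocate each field using the vessels. Stain with chicken anti-GFP, which recognizes GCaMP (1:1,000), goat anti-serotonin transporter (1:5,000) and rabbit anti-serotonin (1:5,000) for 48 hours at 4°C, followed by distinguishable donkey secondaries.

Reimage both response types by confocal, using 63×/1.4 optics and one Airy unit. Call an axon serotonergic only when transporter or serotonin signal tracks its course through the stack. Then test whether two classes persist among those axons.

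Present the rest as unconfirmed, because faint staining can hide a true serotonin fiber. Adjacent GCaMP-negative serotonin axons at that depth provide your staining control. Evidence on FLEX leak rates is limited, so give the colabeled fraction of GCaMP axon length for every field and mouse.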